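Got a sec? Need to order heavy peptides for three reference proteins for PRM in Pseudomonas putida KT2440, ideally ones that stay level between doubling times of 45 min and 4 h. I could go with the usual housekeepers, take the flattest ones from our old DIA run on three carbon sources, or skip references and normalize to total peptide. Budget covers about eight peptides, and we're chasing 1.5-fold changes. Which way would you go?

I'd take the flattest proteins from your DIA run, provided those carbon sources span most of your growth range. Usual housekeepers such as EF-Tu, RpoB and ribosomal proteins tend to rise with growth rate, potentially by as much as the effect you're chasing.

1. Shortlist moderately abundant proteins with no missing values, replicate CVs below about 15% and less than 1.2-fold variation between conditions. Pick from unrelated pathways and operons.
2. Before ordering, run unlabeled PRM on six to ten candidates in triplicate cultures at 45 minutes and 4 hours, loading equal peptide amounts. Keep the best three.
3. Order two peptides each, leaving two for your most important target. Choose unique, fully tryptic peptides of about 8 to 18 residues with heavy C-terminal lysine or arginine. Avoid methionine, cysteine, N-terminal glutamine and adjacent cleavage sites.
4. Spike near endogenous levels and normalize to the geometric mean of the three proteins' light-to-heavy ratios. Plan on four or five biological replicates for 1.5-fold changes.

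If nothing stays flat, total peptide normalization is a sound fallback, using a peptide assay after cleanup and an MS1 scan to check loading. Either way, you're measuring share of the proteome rather than copies per cell.

Ask about crude heavy peptides, which suffice for relative measurements and cost much less. Just run them alone once to check for light contamination.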